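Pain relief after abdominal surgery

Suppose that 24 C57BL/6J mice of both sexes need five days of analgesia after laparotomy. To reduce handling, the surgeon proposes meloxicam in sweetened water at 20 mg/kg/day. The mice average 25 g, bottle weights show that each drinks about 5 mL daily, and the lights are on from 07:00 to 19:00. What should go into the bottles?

The usual calculation is concentration = dose × weight ÷ intake, here 20 × 0.025 ÷ 5 = 0.1 mg/mL. It fixes only the daily total. Mice drink mostly at night and clear meloxicam quickly, so levels are high at dawn and fall below the estimated therapeutic range of 390–911 ng/mL later in the day. Five days at this dose can also inflame the gut and cause weight loss or even peritonitis, particularly in females. Replace the regimen, working through these steps with your veterinarian.

1. Set the half-life against the hours of little drinking. Without intake, the fraction left is 0.5^(hours ÷ half-life). At 2.3 hours, about 16% of the dawn level remains at 13:00 and 3% at 19:00. Sweetener, fresh bottles and preloading cannot close this gap, and a higher dose risks more injury.

2. Select a drug with evidence of steady levels in drinking-water use. Carprofen is better supported, but confirm that it relieves laparotomy pain. Provide separate cover for surgery and early recovery.

3. Keep meloxicam for brief use. A single 5 mg/kg subcutaneous injection is reasonably tolerated and gives roughly six hours at estimated therapeutic levels. Injections every 12–24 hours leave gaps, and frequent ones risk toxicity.

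4. Validate any untested regimen in both sexes. Sample plasma at 07:00 and 19:00, early and late in treatment, because morning samples miss the trough. Examine stomach and small-intestine sections, since patchy lesions occur even in mice that look well.

5. Include treated, unoperated mice. Meloxicam may itself weaken grip, reduce running and raise temperature, mimicking pain. Normal nesting and grimace scores do not establish safety.

The evidence covers one strain and one oral dose without surgery. The therapeutic range comes from dogs and cats, and tissue effects may outlast plasma levels, so daytime pain is plausible but unproven. Lower doses may be less toxic, and sustained-release formulations may avoid the troughs.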